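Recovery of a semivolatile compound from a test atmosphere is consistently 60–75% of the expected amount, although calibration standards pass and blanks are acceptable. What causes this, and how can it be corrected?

The likeliest cause is loss to chamber walls and sampling lines. Calibration standards usually bypass these surfaces, and blanks cannot reveal losses, so both can pass.

To locate the problem quickly, spike one sampler directly and introduce the same amount as vapour at the line inlet to another, drawing your usual volume of clean air through both. Then sample the atmosphere with and without the line. A low direct spike implicates collection or extraction, and a loss only through the line implicates the tubing. If both spikes recover well, look at the chamber, generator or particles.

The causes and fixes, in likely order, are:

1. The compound is adsorbing or condensing on surfaces. Recovery that rises with running time is a good clue. Use short, inert-coated steel lines, heat them and their fittings as far as compound stability allows, and condition the system until successive samples agree.
2. The atmosphere contains less than you calculated. Weigh the source before and after a run, verify dilution flows and look for residue. Slow the feed or warm the vaporiser if evaporation is incomplete.
3. Some of the compound is on particles that your method misses. Use a filter followed by a sorbent and add the two results, including a rinse of the holder.
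4. Collection or desorption is incomplete. More than about 5% on a backup tube calls for a smaller volume or stronger sorbent. If a second extraction or desorption releases more, strengthen that step.
5. The sampled volume is overstated. Leak-test the train and measure flow at its inlet with the sampler fitted.

Before cleaning anything, rinse the used line with solvent and analyse the rinse, since it may contain your missing material.

If a stable loss remains, use the measured concentration when the atmosphere really is low. Apply a correction factor only for demonstrated sampling or analytical losses, validated across your concentration and humidity range.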